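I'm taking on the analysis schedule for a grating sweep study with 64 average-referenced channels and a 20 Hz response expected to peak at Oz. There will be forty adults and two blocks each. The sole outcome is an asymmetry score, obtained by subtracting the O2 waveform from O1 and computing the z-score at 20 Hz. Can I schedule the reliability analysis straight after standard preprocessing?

A focal response measured against a widespread baseline gives me pause, because noise common to its neighborhood survives. For thresholds read at Oz, a five-electrode occipital reference can cancel enough of that noise to improve z-scores and reliability.

It might improve the individual channels here as well. My outcome, though, begins with one waveform minus another. Whatever reference R I choose, (O1 − R) − (O2 − R) equals O1 − O2 at every sample. The spectrum, z-score and reliability must all come out the same.

I'll keep the average reference and schedule the reliability analysis directly after preprocessing.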